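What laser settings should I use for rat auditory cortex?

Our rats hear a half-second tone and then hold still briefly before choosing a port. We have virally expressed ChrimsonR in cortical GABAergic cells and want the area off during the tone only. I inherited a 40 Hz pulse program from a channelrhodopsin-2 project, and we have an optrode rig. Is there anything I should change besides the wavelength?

Best answer: Yes, try a slower train. Cortex can recover much more slowly than channel or synaptic kinetics suggest, so 40 Hz may silence your hold period too. Begin at 10 Hz with 2 ms, 2 mW pulses. That figure comes from sparse mouse motor cortex data, so record in awake rats at 5, 10, 20 and 40 Hz. Keep the slowest train that nearly abolishes firing in suppressed units, and confirm that firing resumes early in the hold. Go lower if inhibition lingers, and higher if spikes return between pulses.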